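Few immune cells in fluid washed from a mouse's lungs might suggest that an inhaled fibre is mild. Yet long mineral fibres can give modest counts amid severe damage, possibly because congested tissue holds the cells back.

Brain imagers face a related trap. After they delete corrupted frames, average head motion in the remainder can look reassuring, although their results still depend on how much each person lost. Both measurements leave out the worst of what happened.

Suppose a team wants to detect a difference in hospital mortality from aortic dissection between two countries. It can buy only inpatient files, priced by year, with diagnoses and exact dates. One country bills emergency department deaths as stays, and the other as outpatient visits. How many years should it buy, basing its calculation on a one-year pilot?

Here too, the worst cases can escape collection. Patients dying before admission resemble the trapped cells and deleted frames, and vanish from only one country's file. As with heart attacks, the more complete recorder will probably look worse. The pilot would then give the wrong effect size, and extra years would only make a biased answer more precise.

Billing must be aligned before the sample is sized. Check the pilot for a shortage of day-zero deaths in the second country. Then remove every stay that begins and ends on one date, fatal or not, in both countries. Calculate the years needed from the remaining cases and deaths, and plan to report conventional and aligned results together.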